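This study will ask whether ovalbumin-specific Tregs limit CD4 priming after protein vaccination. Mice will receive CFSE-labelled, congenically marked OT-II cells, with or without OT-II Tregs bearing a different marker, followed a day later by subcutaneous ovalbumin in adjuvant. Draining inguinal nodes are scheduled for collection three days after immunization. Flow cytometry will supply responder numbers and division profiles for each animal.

The spleen will be collected at the same harvest and analysed alongside the nodes. In mouse coronavirus encephalitis, Tregs sharing the responders' specificity can raise node counts and dye dilution while lowering counts elsewhere, so that a node sample alone suggests enhancement. That reversal has not been established for immunization, so further harvests will depend on the first result.

The primary measure will be absolute responders per organ, with transferred Tregs gated out. It will be calculated as responder events divided by bead events, multiplied by beads added, and divided by the fraction of the organ stained. CFSE profiles will be compared between groups at both sites. No expansion index will be reported for samples with very few undivided or very few divided cells.

If Treg recipients have fewer, less-divided responders in both node and spleen, we will conclude that priming is suppressed on day 3. If the sites disagree, or show no decrease, we will add cohorts for days 4 and 5 and judge the Tregs from all three days together.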